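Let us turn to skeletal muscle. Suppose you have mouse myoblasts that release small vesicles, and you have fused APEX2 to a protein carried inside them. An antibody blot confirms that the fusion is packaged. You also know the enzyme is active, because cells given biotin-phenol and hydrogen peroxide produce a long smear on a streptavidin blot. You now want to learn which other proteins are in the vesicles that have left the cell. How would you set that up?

Most of us would add the reagents to the dish and purify the vesicles afterwards, since both reagents cross membranes. But that can give you beautifully labelled cells beside an empty vesicle lane, and no later concentration step brings the signal back. The suggested explanation is that the vesicles are too dilute, though cells and medium may also use up peroxide or quench radicals. So remember the order: pellet first, then label.

Begin by conditioning medium containing vesicle-depleted serum for about 48 hours. Remove it before it meets any labelling reagent, and deal with the cells separately. Clear it for 10 minutes at 300 × g and 20 minutes at 2,000 × g. Skip the 10,000 × g spin if you want the larger vesicles. Next, concentrate about tenfold by ultrafiltration and make a pellet by polymer precipitation.

Now imagine that this unlysed pellet is a layer of cells, and change solutions without dislodging it. Apply 500 µM biotin-phenol for 30 minutes, followed by 1 mM peroxide for one minute. Quench and wash using 10 mM ascorbate, 5 mM Trolox and 10 mM azide. Only then do you lyse, in RIPA with quenchers.

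Load about 25 µg per lane and probe with streptavidin-HRP. You want a smear well above that of a pellet denied peroxide. That control matters, because the support for this procedure is qualitative and confined to one overexpressed fusion in HEK293 cells. Check also that the fusion, Alix and CD81 are present and calnexin is absent. If there is little fusion, check for a lost pellet and start with more medium.

Finally, capture on streptavidin beads for mass spectrometry, looking for a strong eluate and a faint flow-through. Process an unlabelled pellet to reveal precipitated contaminants. Because labelling reaches roughly 20 nm, covering much of a small vesicle, your hits suggest shared packaging and do not demonstrate binding.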